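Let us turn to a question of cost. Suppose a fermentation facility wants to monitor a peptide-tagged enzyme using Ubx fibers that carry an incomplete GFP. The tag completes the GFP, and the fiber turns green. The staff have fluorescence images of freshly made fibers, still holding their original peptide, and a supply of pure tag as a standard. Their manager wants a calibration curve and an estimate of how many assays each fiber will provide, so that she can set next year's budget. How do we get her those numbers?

Put 1.0 to 1.25 molar sodium chloride into both the stripping and the refolding steps before you calibrate anything. You might prefer low salt, reasoning that repulsion in acid throws the peptide out. But think about the return to neutral pH. The vacant site is edged with negative charge, Ubx is positive, and the two apparently stick together. You would get a flat curve and tell the manager that her fibers are useless. Salt screens the attraction. Half molar won't do it, and at one and a half molar the background buries your signal.

Begin with fibers 10 to 20 micrometers thick, made from one part fusion to nine parts plain Ubx, which keeps leftover fluorescence down. Set out four ten-minute baths, each with 50 millimolar Tris and 50 millimolar monosodium phosphate. The first, at pH 2.0, has 1.25 molar salt, 0.1 percent SDS and 100 millimolar 2-mercaptoethanol. The second, at pH 8.75, drops to 0.3 molar salt on purpose. The third, at pH 7.5, returns to 1.25 molar, with 0.1 percent CHAPS and 10 millimolar each of 2-mercaptoethanol and imidazole. The fourth matches the third, with imidazole doubled.

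Now offer 120 micromolar peptide overnight at 25 degrees Celsius, in 100 millimolar sodium phosphate and 0.5 molar salt at pH 8.0. Scale the green reading by diameter and blue dityrosine fluorescence, and then by untreated fibers.

Tune the salt for your construct, from 0.5 to 1.5 molar in quarter-molar steps, looking for the greatest ratio between fibers with and without peptide. When neither lights up, add salt. When both do, cut back on salt, thickness or sensor content.

Only then should you run a dilution series and repeat the cycle until the response fades. Support for this recipe is slim and extends to just one cycle with abundant peptide, so the budget must rest on your own measurements.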